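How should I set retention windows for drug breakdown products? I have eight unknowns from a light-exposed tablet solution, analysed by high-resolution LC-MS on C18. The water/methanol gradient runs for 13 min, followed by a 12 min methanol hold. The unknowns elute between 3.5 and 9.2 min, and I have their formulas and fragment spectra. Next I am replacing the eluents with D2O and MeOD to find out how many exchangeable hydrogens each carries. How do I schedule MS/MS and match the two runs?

Most people would start by reusing the normal retention times with a small margin, and for your compounds that is the right choice.

It becomes unsafe for surfactants with a polar head and long apolar tail that normally elute during the final methanol hold. Those can appear up to about 10 min earlier in deuterated eluents and need windows reaching back before the gradient's end. Your last target elutes at 9.2 min, well inside a 13 min gradient, where shifts are usually a few tenths of a minute or less. You can proceed normally.

1. Centre a window of about ±0.4 min on each known time. Use the same tolerance for pairing.

2. Inject the parent drug and a few standards spanning your retention range in both eluents. Plot deuterated against normal retention and adjust the margin, since small shifts vary with the column, gradient and matrix.

3. List the plausible numbers n of hydrogens on O, N or S for each formula. Add (n+1) × 1.00628 to the normal positive ion to obtain [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion to obtain [M−D]⁻. For example, two exchangeable hydrogens raise the positive ion by 3.01884.

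4. Enter those precursors on an inclusion list, isolate about 1 m/z and record full scans as well. Expect to lose about half the signal on average, and be aware that weak negative ions may disappear.

5. Check each apparent label against carbon-13, whose peak lies just 0.0029 Da below a single deuterium shift.

6. Accept a pair when retention, accurate mass and corresponding fragments agree. Read n from the precursor, because fragments can gain deuterium inside the collision cell.

Should one unknown fail to appear, check the full scan near its usual time for a weak ion or a hydrogen count you left off the list.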